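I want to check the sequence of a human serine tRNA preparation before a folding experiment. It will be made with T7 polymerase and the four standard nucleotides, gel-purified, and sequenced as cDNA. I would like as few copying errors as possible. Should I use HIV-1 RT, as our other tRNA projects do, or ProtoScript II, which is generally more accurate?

Choosing by overall fidelity can fail when a template contains an unusual base, because enzymes need not keep their usual order there. Serine tRNA from cells is such a case. ProtoScript II reads through its m³C at position 32 with heavy misincorporation, and can miscopy that base slightly more than HIV-1 RT does.

That reversal requires the methyl group, though. Your RNA will be built from standard nucleotides and will never meet a methyltransferase, so position 32 will be plain cytidine. The ordinary fidelity ranking applies. Use ProtoScript II in its supplied buffer at 42 °C, and read the sequence as usual.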